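Dear student,

Why would good collagen refuse to set? One answer is iodixanol, which microscopists add to match a gel's refractive index to that of cells. Mixed in before warming, it stops collagen molecules from gathering into fibrils. The protein is perfectly capable, but something included in quantity for an unrelated job holds it back. Keep that in mind as we turn to your project.

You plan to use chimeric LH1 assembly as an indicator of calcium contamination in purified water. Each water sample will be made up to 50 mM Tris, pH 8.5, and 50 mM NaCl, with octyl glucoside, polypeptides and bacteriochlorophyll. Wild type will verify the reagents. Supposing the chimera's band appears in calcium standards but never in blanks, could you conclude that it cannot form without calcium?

Your blanks and standards all carry one plentiful additive at a single concentration. Such an additive needs only a slight effect per molecule to stall an assembly. Read salt for iodixanol and your chimera for collagen, although nobody knows how salt acts here. Your blanks might be empty only because of the buffer. In a less salty mixture, you could then take a band as proof of calcium that isn't there.

The evidence is narrow, but a weak chimera can lose its calcium-free assembly at about 0.06 M ionic strength, and you would be at 0.065 M. Wild type cannot reassure you, since it assembles even in phosphate at twice that.

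Collagen workers can try adding their iodixanol afterwards, but you can simply omit your salt. Run the blanks near 0.02 M, in the Tris alone, beside 5 mM CaCl₂ standards at 4 °C. If a smaller band appears in the blanks, describe calcium as enhancing assembly, and give the fold change and ionic strength.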